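To test whether a yeast mutant dissolves prion aggregates, researchers halt protein synthesis and measure soluble protein. Stable aggregates keep capturing that protein, however, so extra release may merely flatten a decline and look like no effect.

Similarly, an acetyl mark on new histones is used to detect their deposition at repaired yeast DNA. Its level can stay flat while histones arrive, probably because enzymes quickly erase it.

Both measurements mistake the balance of two flows for one of them.

Exercise.

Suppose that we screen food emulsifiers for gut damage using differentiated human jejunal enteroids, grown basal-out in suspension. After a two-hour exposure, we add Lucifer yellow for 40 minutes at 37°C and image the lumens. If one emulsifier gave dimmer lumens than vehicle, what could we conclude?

Solution. Luminal dye, like soluble protein or the histone mark, reflects both supply and loss. These enteroids can pump the dye inward, probably through apical BCRP, while sealed junctions prevent its escape. Brightness therefore need not mean leakage, and an apparently protective emulsifier could have opened the junctions or slowed transport.

Accumulation is not seen in every laboratory, so confirm it in your controls. Then preload with 100 µM dye for about 30 minutes at 37°C, add the emulsifier, and follow lumen-to-bath intensity against vehicle in calcium-containing medium. Intact enteroids should hold their signal for 90 minutes, then dim within 30 minutes of adding EDTA in excess of divalent cations. Record lumens that never load as ambiguous.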